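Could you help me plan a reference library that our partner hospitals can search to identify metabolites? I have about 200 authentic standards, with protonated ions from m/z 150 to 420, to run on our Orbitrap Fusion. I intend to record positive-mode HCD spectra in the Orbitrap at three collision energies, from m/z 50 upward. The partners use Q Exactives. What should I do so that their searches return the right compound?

Settle the scan's lower limit before recording any entries. Starting at 50 works on your partners' instruments, but on a Fusion it can weaken fragments above roughly five times that limit. Entries for precursors above about m/z 250 could then lack peaks that your partners see, lowering the scores of correct matches. Labs differ in whether they find this, and the evidence is thin, so test your own machine.

Infuse a standard near m/z 400 with fragments above and below 250. Switch between starts of 50 and 85 several times at one collision energy, with everything else fixed. Compare absolute intensities, since normalized library spectra hide which peaks really changed. You are looking for a repeatable rise above 250 with little change at 85–250.

If you see that pattern, build the library from 85, a serviceable value though not a proven optimum. Confirm that the expected heavy fragments appear, and tell your partners that the entries omit everything below 85. If the heavy fragments do not rise, build it from 50.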